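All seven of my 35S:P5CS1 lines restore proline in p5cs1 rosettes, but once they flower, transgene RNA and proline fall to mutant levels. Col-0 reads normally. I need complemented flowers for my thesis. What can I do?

Your lines are probably silencing with age, but keep them, because mild salt can restore floral proline. Water with 100 mM NaCl (5.84 g per liter) twice weekly from the onset of flowering until you finish. Recovery isn't assured, so grow your lines, p5cs1 and Col-0 with and without salt. Floral proline in salted lines should clearly exceed salted p5cs1 and approach unsalted Col-0. Lower the dose if Col-0 pollen suffers.

As a backup, and because 35S works poorly in pollen even with salt, retransform p5cs1 now with genomic P5CS1, including its introns, about 2 to 3 kb upstream and 0.5 to 1 kb downstream.

Use a vector without 35S and a marker your mutant lacks. Screen about twenty T1 plants for floral proline alongside Col-0 and the mutant, then keep three single-locus lines. You could have complemented T1 flowers three to four months after dipping.

Meanwhile, measure transgene RNA in young leaves and buds from the same unsalted flowering plants.

1. Loss in both suggests silencing, most likely post-transcriptional, which P5CS1 small RNAs would support. Crossing into rdr6 or sgs3 should relieve that, but takes at least two generations. SALK and GABI insertions can also silence an incoming 35S promoter, which the new construct avoids.

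2. Loss only in buds suggests poor promoter activity there, which the native promoter should fix.

If salt fails and your deadline is close, spray inflorescences daily with 10 mM proline plus 0.01% Silwet L-77, alongside mock controls, and report any improvement as chemical rescue. Check P5CS2 RNA before using the old lines for this, since co-suppression could affect it too, or simply spray the untransformed mutant.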